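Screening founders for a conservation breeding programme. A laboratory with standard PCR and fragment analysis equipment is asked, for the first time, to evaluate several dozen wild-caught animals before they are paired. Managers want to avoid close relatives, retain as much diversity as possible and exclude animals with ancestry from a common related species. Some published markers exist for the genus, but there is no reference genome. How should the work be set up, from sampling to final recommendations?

Use about 15 to 20 polymorphic microsatellites plus a mitochondrial sequence, neither of which needs a genome. Secure references first: ideally 25 to 30 verified animals of each species, from places where hybridisation is unlikely.

Permanently mark each candidate, record sex and capture site, and take duplicate tissue samples into 95% ethanol. Test 30 to 40 published markers on about eight animals per species, then multiplex those that score cleanly and are variable or distinguish the species. Include blanks and a shared control on every plate, repeat all founders, and check for null alleles. If too few markers work, or older introgression matters, outsource ddRAD or DArTseq.

Assess ancestry first, because hybrids look attractively diverse and unrelated. Use STRUCTURE and NewHybrids, setting thresholds from simulated pure animals and crosses and agreeing them with managers beforehand. With few informative loci, chance allele sharing can make pure animals look hybrid, so count how often each program miscalls the simulated ones. Expect to detect F1s and many first backcrosses, but few later ones. Mitochondria reveal only the maternal line.

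Then estimate relatedness among accepted animals with COANCESTRY or COLONY. This panel should flag most parent and offspring or full-sibling pairs, but half siblings will be uncertain.

Give managers a list of animals to accept, retest or exclude, with ranked pairings that minimise kinship and equalise founder contributions. If a hybrid call changes with the program or the animals included, hold that candidate for SNP testing before giving up a founder. Keep relatives but pair them apart, confirm exclusions from the second sample, and archive DNA from everyone.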